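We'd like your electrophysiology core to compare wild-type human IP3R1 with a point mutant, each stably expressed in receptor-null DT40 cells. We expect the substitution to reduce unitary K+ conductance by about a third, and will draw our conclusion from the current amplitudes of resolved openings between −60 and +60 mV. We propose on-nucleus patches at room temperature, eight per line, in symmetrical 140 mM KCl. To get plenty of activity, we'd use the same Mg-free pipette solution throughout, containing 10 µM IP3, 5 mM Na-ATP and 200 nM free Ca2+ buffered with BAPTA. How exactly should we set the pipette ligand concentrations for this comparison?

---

IP3, ATP and Ca2+ chiefly govern how often the receptor opens, whereas this comparison rests on the current through an open pore. A mutation that shifts ligand sensitivity would therefore change the number of usable events without necessarily changing their height. Strong activation could produce overlapping openings, and filtering could clip brief ones, but measuring resolved steps deals with both.

The solution could also affect permeation directly. Magnesium, which reduces K+ conductance, is absent, and 200 nM free Ca2+ is too low to compete appreciably with 140 mM K+. The ATP salt adds roughly 10 to 20 mM permeant Na+, depending on how it is neutralised. That should shift reversal by only a few millivolts and alter the slope slightly in both lines, far less than the expected one-third difference. ATP also binds calcium, but this is covered when 200 nM is the free concentration in the complete solution.

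At 60 mV, these large channels should give currents of several picoamperes or more, so mutant openings should remain well above noise, with little selective loss of small events. Eight active patches per line should comfortably resolve the predicted change.

The proposed concentrations are very likely suitable. Use 10 µM IP3, 5 mM Na-ATP and 200 nM free Ca2+ buffered with BAPTA, without Mg2+, identically for wild type and mutant.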